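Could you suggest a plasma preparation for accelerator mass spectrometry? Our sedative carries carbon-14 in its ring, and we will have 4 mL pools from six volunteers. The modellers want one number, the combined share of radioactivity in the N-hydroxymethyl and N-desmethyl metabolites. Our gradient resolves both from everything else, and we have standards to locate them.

Concentrating those pools means long handling before separation, which gives fragile compounds time to become their products. In yeast membrane assays, for instance, a fatty acid joined to coenzyme A is split off again, so its transfer is undercounted unless both forms are added up. Your N-hydroxymethyl metabolite could likewise shed formaldehyde and be counted as N-desmethyl drug, with recovery unchanged.

That misleads only if the two must be told apart, and you want their sum. The departing carbon is unlabelled, so whatever radioactivity leaves one peak enters the other.

Use the ordinary preparation. Extract repeatedly, combine and evaporate the extracts, reconstitute, and check recovery as usual. Collect fractions across both peaks, add their radioactivity, and divide by the profile's total. Report that as the combined share. This number needs no separate analysis of fresh plasma.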